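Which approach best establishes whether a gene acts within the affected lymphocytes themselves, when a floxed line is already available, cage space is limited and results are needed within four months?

I'd make mixed bone marrow chimeras, provided you already have the floxed line on a suitable Cre. Mutant and normal lymphocytes then share one animal, so a defect confined to the mutant cells is intrinsic. Conditional deletion alone identifies the lineage involved, but cannot separate direct effects from those passed between cells.

Mix Cre-positive floxed marrow 1:1 with congenically marked wild-type marrow, and give 2 to 5 million cells to lethally irradiated hosts, typically two doses of about 5.5 Gy for C57BL/6. Make a control group using Cre-positive, unfloxed marrow with the same competitor. Ideally, use CD45.2 test cells, CD45.1/CD45.2 competitors and CD45.1 hosts, so that surviving host T cells can be excluded. Six to eight purchased recipients per group take about four cages. Bleed at six weeks and immunise or analyse at eight to twelve, which leaves room for a second cohort staggered by a fortnight.

Compare the two donor populations within each mouse, and confirm deletion in sorted cells. If the mutant cells are rescued, the effect is probably extrinsic. If both respond poorly compared with the control chimeras, the question remains open. Where cells supply their own inducing cytokine, as with IL-4 in Th2 responses, mutant cells may leave normal neighbours short of it, hiding an intrinsic defect. The same applies to cells that escape deletion in the original mice. Normalise to an unaffected lineage or precursor stage so that unequal engraftment does not pass for a phenotype. If mutant cells compete poorly, use an 80:20 mix, provided the wild-type cells still respond well. If they do not, lower the mutant share.

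If the line has not been crossed to Cre, two generations of breeding plus reconstitution will miss your deadline. Instead, delete in floxed lymphocytes with TAT-Cre or retroviral Cre, and co-transfer them with identically treated, congenically marked wild-type cells. Retrovirus requires activation, so it is unsuitable for studying initial priming. For a developmental question, transduce floxed marrow progenitors with Cre and make the chimeras from those.

Co-transfer is also the better choice if the phenotype concerns only mature cell responses and you have enough antigen-specific cells, usually from a receptor transgenic. It takes a few weeks and very few cages. Whichever route you take, order the congenic mice now, as supply can easily cost you a month.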